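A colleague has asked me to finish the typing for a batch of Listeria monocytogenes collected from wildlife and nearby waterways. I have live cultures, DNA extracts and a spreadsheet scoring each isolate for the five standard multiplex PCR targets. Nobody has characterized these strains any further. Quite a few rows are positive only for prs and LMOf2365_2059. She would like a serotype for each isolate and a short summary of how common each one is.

I could fill this in with a lookup formula, but that would treat the markers as though they were the antigens. They are only associated with them, and these are unfamiliar strains. Three different histories end in that pair of positives. An isolate may be an ordinary 1/2b, 3b or 7. It may belong to ST782, a 4b clone without LMOf2365_1900. Or it may be a 1/2a that acquired LMOf2365_2059 and shed lmo0737. Both exceptions are found in surface water, and a lookup would quietly move them into my 1/2b total. No amount of repeating the PCR would warn me, because nothing went wrong in the tube.

So this is my order of work.

1. I will preserve the band scores and add the final serotype and its evidence separately, holding every apparent 1/2b as provisional.
2. I will also pull out rows with prs, lmo0737 and LMOf2365_2059. From a pure culture, that suggests 1/2a, or the 4b variant IVb-v1 if LMOf2365_1900 is there too.
3. Since I have live cultures, I can have both sets serotyped. I must order the full panels, because O antisera distinguish 4b from 1/2b, but only H antisera distinguish 1/2a from 1/2b.
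4. If genomes are easier to get, I will instead use core-genome clustering against references of known serotype, never the automatic PCR-serogroup call. I need both lineage and clone, as 1/2a sits in lineage II while ST782 shares lineage I with 1/2b.
5. I will trust either result over the bands, checking flanking genes in any assembly before calling a marker lost.
6. If money runs short, I will screen with additional lineage-specific and 4b-specific targets. Those can also move, so unverified rows will read "PCR profile IIb, serotype unconfirmed."

Only then will I tally serotypes. The key is usually right for common clones, but I have no error rate to borrow, so I will tell her what fraction of the independently checked apparent 1/2b isolates were reassigned.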